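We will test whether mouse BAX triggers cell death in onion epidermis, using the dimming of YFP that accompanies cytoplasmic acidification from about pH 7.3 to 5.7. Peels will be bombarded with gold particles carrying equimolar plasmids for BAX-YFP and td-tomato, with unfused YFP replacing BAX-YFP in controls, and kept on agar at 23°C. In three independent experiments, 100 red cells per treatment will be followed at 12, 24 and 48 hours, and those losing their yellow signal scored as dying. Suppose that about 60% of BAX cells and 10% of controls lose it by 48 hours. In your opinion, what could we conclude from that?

An onion cell in this experiment is first peeled from its scale, then pierced by gold, and then left on moist agar. If badly wounded, it dies before making much fluorescent protein and never enters the count. If it reseals, it expresses both plasmids over the following hours. Control cells experience the same handling, so their 10% loss estimates the background. In a BAX cell, the fusion also accumulates at mitochondria. If this starts death, proton pumping fails and acid leaks from the large vacuole. At pH 5.7, YFP is largely protonated and dark, whereas the more acid-tolerant td-tomato still marks the cell.

That same cell may also release vacuolar proteases, so some YFP could be destroyed as well as quenched. However, a cell digesting its cytoplasm is still dying and is correctly scored. Even if proteolysis accounted for much of the dimming, it would alter the explanation of the signal without altering the conclusion about death.

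A more relevant possibility is that a healthy cell clears BAX-YFP faster than free YFP. To produce this result, about half of the cells would have to go from visibly yellow to undetectable while remaining healthy. Expression from ordinary constitutive promoters generally continues over these two days, replenishing the fusion, so faster turnover is more likely to make it dimmer throughout than to extinguish it. Outright loss fits better with the known toxicity of BAX in plant cells.

The reasonable conclusion is that mouse BAX, as a YFP fusion, triggers death in onion epidermis, with about 60% of transformed cells scored as dying by 48 hours against 10% of controls, an excess of 50 percentage points. The result does not by itself establish an apoptosis-like pathway or show that acidification caused all the dimming. Checking that dark cells have stopped cytoplasmic streaming would be simple corroboration.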